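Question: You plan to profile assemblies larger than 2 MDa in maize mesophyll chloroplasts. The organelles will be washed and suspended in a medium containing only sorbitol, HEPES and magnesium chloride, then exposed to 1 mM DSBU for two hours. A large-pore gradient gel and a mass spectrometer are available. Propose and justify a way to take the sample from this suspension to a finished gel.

Model answer: The familiar worry is that the buffer will consume an amine-reactive cross-linker, but this medium contains no primary amines.

More important is that the specimen is fixed whole and dissolved afterwards. Fixation does not distinguish between contacts within a particle and contacts with its surroundings. In a crowded structure, it may therefore anchor the particles it was meant to preserve, leaving a gentle extractant unable to free them.

DSBU makes Arabidopsis chloroplasts largely resistant to digitonin, probably by this kind of anchoring among thylakoids. Dodecyl maltoside helps only partly, giving mainly species below 2 MDa. Maize should be suspected of the same behaviour, in which case a conventional preparation would understate its large assemblies.

The proposal is to extract with SDS, since covalent bonds now supply the protection that a mild detergent ordinarily would. Add one volume of buffered 2% SDS to reach 1%, incubate for 20 minutes at room temperature, and centrifuge for two minutes at 20,000 × g. Load the equivalent of 20 µg chlorophyll. SDS provides the charge, so omit Coomassie and put 0.1% SDS in the cathode buffer.

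Confirm the choice in maize against both milder detergents, scoring protein intensity and cross-links per slice above 2 MDa. Include an SDS extract without DSBU, which should lack most of that signal.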